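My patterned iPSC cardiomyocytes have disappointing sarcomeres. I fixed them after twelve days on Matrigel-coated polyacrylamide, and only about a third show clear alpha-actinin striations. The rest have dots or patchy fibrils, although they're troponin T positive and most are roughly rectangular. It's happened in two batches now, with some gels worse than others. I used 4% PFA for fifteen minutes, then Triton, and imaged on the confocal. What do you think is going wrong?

I'd suspect the matrix is losing its hold on the gel. Myofibrils need firm anchorage and break down when it weakens, even while the cell keeps its outline. Twelve days is quite long on patterned polyacrylamide, and the variation between gels fits. Use fresh covalent coupling reagent, keep the Matrigel cold while coating, and cast at about 10 kPa with fresh APS.

Next most likely are immature or stressed cells, since alpha-actinin dots are also how myofibrils begin. Replate gently at around day 30 from strongly beating cultures. Your fixation is standard, but take z-stacks with pixels of about 0.1 to 0.2 microns, as a single plane can make good fibrils look patchy.

To separate these, seed one suspension onto gels and Matrigel-coated glass, fix at days 4, 8 and 12, and stain together. Striations that appear and then fade only on gels implicate anchorage. Gels that are poor throughout suggest coating or stiffness, while poor glass controls point to the cells or antibody. A laminin co-stain will show whether the Matrigel islands survive.

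If the early cells look good, the simplest fallback is to fix at days 5 to 7.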